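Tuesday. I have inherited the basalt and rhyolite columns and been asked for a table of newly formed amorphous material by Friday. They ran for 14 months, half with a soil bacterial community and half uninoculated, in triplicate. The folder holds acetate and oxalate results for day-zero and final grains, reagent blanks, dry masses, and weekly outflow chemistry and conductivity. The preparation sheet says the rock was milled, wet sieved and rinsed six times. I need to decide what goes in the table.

If I just take final minus day zero, I could end up tabulating negative amounts of new material, especially for basalt. Six rinses do not guarantee a stable background. Freshly milled grains can be more extractable than weathered ones, so that difference is whatever formed minus whatever reactivity disappeared. Milling damage is only the probable cause. I'll see whether conductivity dropped steeply early on, as I would expect.

After confirming that the extractions matched, I'll calculate moles as (extract molarity − blank molarity) × litres × column dry mass / subsample dry mass. My headings will be initial pool, final pool and net change in extractability, for each reagent.

The headline number should be inoculated minus uninoculated at 14 months, since those grains share a leaching history. That gives me a relative bacterial effect.

Outflow export less inputs, plus any biomass uptake, goes separately as minimum release.

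I can't write "newly formed" without surface imaging and a comparison of extract ratios with the glass and minerals. For Friday, formation is unresolved, and final pools are upper limits on recoverable secondary material.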